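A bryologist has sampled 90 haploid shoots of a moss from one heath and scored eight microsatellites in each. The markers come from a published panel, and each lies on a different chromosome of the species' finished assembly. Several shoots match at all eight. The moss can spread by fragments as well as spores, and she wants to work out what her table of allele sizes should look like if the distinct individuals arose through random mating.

Each spore receives one allele per locus through meiosis. For two shoots, let d(j) be 0 if they match at locus j and 1 otherwise. Their total distance is D = Σd(j), so across all pairs of shoots:

var(D) = Σvar(j) + 2Σcov(j,k)

With random mating and independent inheritance, matching at one locus says nothing about another, and the covariances should be near zero. Each covariance is at most √(var(j) × var(k)), so scaling by that limit gives the standardized index of association:

r̄d = Σcov(j,k) / Σ√(var(j) × var(k))

Shuffling loci separately then supplies the null distribution.

This reasoning fails when markers overlap or sit side by side, because they covary even under random mating. One marker per group must then be chosen before clone correction. Here the eight markers occupy eight chromosomes and assort independently, so all eight stay.

Fragmentation copies whole genotypes, so she should check that the genotype accumulation curve flattens and keep one shoot per genotype. She can then run poppr's `ia` with 999 permutations, reporting the uncorrected analysis as secondary.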